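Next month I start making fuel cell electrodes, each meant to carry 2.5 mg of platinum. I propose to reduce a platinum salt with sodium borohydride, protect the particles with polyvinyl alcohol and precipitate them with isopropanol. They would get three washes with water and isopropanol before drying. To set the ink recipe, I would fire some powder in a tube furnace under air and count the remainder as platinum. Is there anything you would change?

I would set the recipe from a platinum assay. In silver nanoparticles reduced with sodium borohydride, capped with polyvinylpyrrolidone and precipitated with acetone, sodium borate stays in the powder through repeated water and acetone washes. It does not burn away, so it inflates the apparent metal content. Whether your metal, polymer and solvent retain it too is not established. If they do, your electrodes would carry less platinum than intended, and their activity per milligram would look too low.

Here is the plan.

1. Treat any furnace residue as an upper limit on platinum. Constant weight shows that nothing more is leaving, but does not identify what remains.

2. Scan the unfired powder by X-ray diffraction. Suitable conditions are Cu Kα radiation, a 2θ range of 4–90°, a step of 0.02° and a counting time of 3.35 s. Platinum's first reflection is near 40°. Compare peaks at smaller angles with the sodium borates tincalconite and borax.

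3. Should borate show up, start by trying water alone in an ultrafiltration cell. Dry and scan again to judge whether it helped, and check that the particles have neither aggregated nor passed through the filter.

4. Digest a weighed portion of the final powder even if you see no borate, since diffraction misses both polymer and noncrystalline salt. Nitric acid is enough for silver but will not dissolve platinum, so have your analytical lab use its aqua regia procedure and confirm complete dissolution.

5. Measure platinum by plasma emission spectroscopy. Multiply the concentration by the digest volume and any dilution factor, then divide by the sample mass to get the platinum fraction.

6. Divide 2.5 mg by that fraction. If it came to 0.40, each electrode would need 6.25 mg of powder.

Formulate the ink to deposit that calculated powder mass on each electrode.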